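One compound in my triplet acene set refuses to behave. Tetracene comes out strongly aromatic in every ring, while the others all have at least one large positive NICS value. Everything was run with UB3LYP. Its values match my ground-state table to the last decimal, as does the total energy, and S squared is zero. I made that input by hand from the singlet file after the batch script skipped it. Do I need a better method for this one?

No, you have almost certainly rerun the singlet. An identical energy and S squared of zero mean the multiplicity was left at 1, and UB3LYP alone doesn't request a triplet.

Change the charge and multiplicity line to 0 3, use a fresh checkpoint file, and remove anything that reads the old settings, such as Geom=AllCheck in Gaussian. If the other triplets were optimized, optimize this one too before running NICS. You should see two more alpha than beta electrons, S squared near 2.0 and an energy roughly 1 to 1.5 eV above the singlet.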